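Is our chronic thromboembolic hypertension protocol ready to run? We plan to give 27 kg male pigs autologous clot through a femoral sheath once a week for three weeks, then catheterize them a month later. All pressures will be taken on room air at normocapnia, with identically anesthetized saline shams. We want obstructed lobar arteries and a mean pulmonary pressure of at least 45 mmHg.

**Best answer:** People will ask whether ventilation distorts vascular tone, but room air and normocapnia take care of that.

My concern is that you need an obstruction to last for weeks, and are building it from something the body can remove. Such an obstruction may look convincing on the day, then shrink throughout the wait.

Pigs dissolve their own clot, and yours get a month to do it. Expect reopened arteries and pressure usually below 40 mmHg, leaving you with a cohort that lacks the disease you want.

Replace the clot with long silk, which needs no carrier, beads or drugs. It stays in the main and lobar arteries as fibrin-coated plugs, probably because the strands tangle. Flush in 15 cm lengths of size 0 one at a time with saline, expecting 15–30 per session. Go left, right, left at weekly intervals, keeping the right cranial lobe open. Stop above 40, 45 and 50 mmHg respectively, or earlier if output drops, mean systemic pressure falls below 60 mmHg or the side is fully occluded. Allow for some deaths from acute right heart failure, and expect roughly 50 mmHg at your final catheterization.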